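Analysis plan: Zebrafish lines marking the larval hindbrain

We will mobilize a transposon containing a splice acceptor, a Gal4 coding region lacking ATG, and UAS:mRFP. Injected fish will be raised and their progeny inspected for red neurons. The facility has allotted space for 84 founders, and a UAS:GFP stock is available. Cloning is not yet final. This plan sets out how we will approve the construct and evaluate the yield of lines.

The default activator will be Gal4-VP16. Choosing Gal4-FF as a precaution risks recovering nothing, probably because weak fusions at native abundance stay below detection. The toxicity motivating that precaution has not been evident in Gal4-VP16 trap lines. Since this rests on one backbone, approval will depend on our own pilot.

Any weaker candidate will be injected alongside Gal4-VP16, at about 25 pg of plasmid with and without 25 pg of transposase mRNA. Images will be taken on day three under fixed settings. Passing requires dark transposase-free controls, fluorescence in nearly all other embryos, and bright or widespread signal in 20–30%. A visibly dimmer candidate will be redesigned before any fish are raised.

We will rear the brightest 20–30% and provisionally expect 0.15 × 84, or about a dozen, lines across all tissues. Only candidates that also activate UAS:GFP will count, pending confirmation of an in-frame fusion. Early crosses will update the rate. If N founders give none, we will report 3/N as the approximate 95% upper limit.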